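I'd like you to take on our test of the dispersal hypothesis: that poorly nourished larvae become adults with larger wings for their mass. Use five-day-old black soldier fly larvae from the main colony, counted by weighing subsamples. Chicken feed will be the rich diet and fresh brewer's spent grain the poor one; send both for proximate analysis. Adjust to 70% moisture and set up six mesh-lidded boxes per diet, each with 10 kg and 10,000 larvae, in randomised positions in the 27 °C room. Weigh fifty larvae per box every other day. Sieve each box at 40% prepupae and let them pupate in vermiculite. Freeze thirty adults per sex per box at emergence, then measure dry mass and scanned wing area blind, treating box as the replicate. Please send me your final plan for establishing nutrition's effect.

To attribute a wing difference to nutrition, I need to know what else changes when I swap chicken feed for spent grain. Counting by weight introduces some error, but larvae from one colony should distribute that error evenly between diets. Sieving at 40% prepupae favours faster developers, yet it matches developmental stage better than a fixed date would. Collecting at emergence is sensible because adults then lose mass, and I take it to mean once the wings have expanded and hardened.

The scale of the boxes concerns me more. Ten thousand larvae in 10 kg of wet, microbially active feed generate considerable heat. Will both diets heat alike? They differ in microbes, aeration and the larval growth they support, so either could run hotter, and at different times. Developmental temperature affects both wing size and mass in flies, so this could mimic or mask a nutritional effect. Randomised positions cannot balance heat that follows the diet, and a harvest reading could miss an earlier peak.

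I will keep your design with two changes. First, I will place a logger in the core of every box at setup and record hourly until sieving. Second, I will spread each 10 kg ration and its 10,000 larvae about 3 cm deep in identical wide trays, checking daily and adjusting cooling to keep the diets within roughly 1 °C, while maintaining equal moisture. I will then compare wing area at a common mass within each sex, with box as the replicate. I will credit nutrition only if the temperature curves match throughout, and otherwise report the combined effect of feed and the conditions it generated.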